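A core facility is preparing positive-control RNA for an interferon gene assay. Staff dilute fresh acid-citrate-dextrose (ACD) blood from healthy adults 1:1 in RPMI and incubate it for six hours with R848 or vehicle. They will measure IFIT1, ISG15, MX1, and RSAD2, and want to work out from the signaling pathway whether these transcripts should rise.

TLR7 activation releases type I interferon, which induces these four genes. That reasoning can fail in six-hour ACD blood for the oligonucleotides CpG-C and ORN-8L, which tend to give mainly IL-1/NF-κB responses instead. R848, like R837, is a small molecule and does induce interferon in this matrix, so the usual prediction stands. Expect all four transcripts to rise, with inflammation alongside. Divide each normalized value by the donor's vehicle value, and count twofold or more as induced. Whole-blood findings are mixed across laboratories, so verify the first batch before distributing it.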